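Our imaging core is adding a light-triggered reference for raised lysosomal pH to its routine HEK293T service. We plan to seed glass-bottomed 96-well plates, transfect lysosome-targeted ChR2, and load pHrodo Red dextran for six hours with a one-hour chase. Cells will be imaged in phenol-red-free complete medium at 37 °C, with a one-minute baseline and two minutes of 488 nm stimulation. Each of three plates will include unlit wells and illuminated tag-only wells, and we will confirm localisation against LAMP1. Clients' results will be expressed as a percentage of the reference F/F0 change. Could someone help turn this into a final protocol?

I would change the opsin before finalising this. Everything clients receive depends on the sign of the reference, so the first question is whether that sign has been observed or merely inferred from ChR2 passing protons. Here the inference fails, in a way that only experiment has revealed. With the V-ATPase working, activating lysosomal ChR2 in HEK293T cells tends to lower pH within a few minutes, and it raises pH only after pump inhibition. The mechanism is unsettled, but you would probably see pHrodo Red get brighter.

For a light-triggered rise, use mCherry-tagged lysosomal NpHR3.0, with lysosomal pHluorin as the reporter in both reference and client wells. Take a one-minute baseline under dim 488 nm imaging, apply 594 nm light for three minutes, and calculate background-subtracted F/F0 with your existing controls.

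Support for this tool is still limited, so finish the pilot wells with 20 mM ammonium chloride. Launch once light and ammonium both brighten pHluorin, and describe the percentages as relative fluorescence.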